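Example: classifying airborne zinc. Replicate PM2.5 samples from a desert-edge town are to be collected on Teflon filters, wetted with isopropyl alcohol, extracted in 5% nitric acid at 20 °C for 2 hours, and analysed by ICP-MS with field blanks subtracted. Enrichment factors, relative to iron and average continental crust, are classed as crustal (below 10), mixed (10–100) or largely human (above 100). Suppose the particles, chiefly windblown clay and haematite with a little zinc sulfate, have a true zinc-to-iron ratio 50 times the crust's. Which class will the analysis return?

The true enrichment factor is 50, in the mixed class. However, the crustal reference describes total element content, whereas ICP-MS here measures only what the acid releases. The reported factor is therefore 50 multiplied by zinc recovery divided by iron recovery.

Those recoveries will differ greatly. Zinc sulfate dissolves readily, and at fifty times the crustal ratio it should account for nearly all the zinc. Iron is held in haematite and clay lattices, which dilute nitric acid barely attacks in two hours at 20 °C. Isopropyl alcohol helps wet the Teflon but does not open those minerals, and blank subtraction cannot restore undissolved iron.

With zinc almost fully recovered, the result crosses 100 once iron recovery falls below about 50%. A rough estimate for this material is a few percent to 20%, well below that threshold. Recovery of 20% would give a factor of about 250, and 5% would give about 1,000.

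The analysis will therefore return largely human, probably with a factor of several hundred or more, although the correct class is mixed. To recover the true value, use a total digestion including hydrofluoric acid, checked against a certified mineral dust, or measure total iron and zinc on the filters by X-ray fluorescence before extraction.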